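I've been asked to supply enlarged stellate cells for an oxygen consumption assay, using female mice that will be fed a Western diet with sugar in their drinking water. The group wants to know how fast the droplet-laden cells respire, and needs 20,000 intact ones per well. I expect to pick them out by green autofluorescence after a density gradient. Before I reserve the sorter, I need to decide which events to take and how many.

My first impulse, like anyone's, is to take the most granular events as the richest in droplets. In males on the choline-deficient, amino acid-defined, high-fat diet, that backfires. The top side-scatter band gives mostly opaque cells without distinct droplets, and only a quarter or so are intact, against half or so in the medium band. Both are bright green, so rerunning them would falsely reassure me. If the opaque ones are dead, as seems likely, I would underestimate respiration per cell.

Whether any of this carries over to my females and their diet is an open question. I'll isolate and sort on the same day, take a small sample from each band, and score both beside unsorted cells using phase contrast and trypan blue.

I'll also count the cells delivered. My event target is 20,000 divided by recovery and by intact fraction, which would be about 67,000 per well at 60% recovery and half intact.

If the medium band is convincingly more intact, I'll cap side scatter there. Failing that, I'll take the full bright population.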